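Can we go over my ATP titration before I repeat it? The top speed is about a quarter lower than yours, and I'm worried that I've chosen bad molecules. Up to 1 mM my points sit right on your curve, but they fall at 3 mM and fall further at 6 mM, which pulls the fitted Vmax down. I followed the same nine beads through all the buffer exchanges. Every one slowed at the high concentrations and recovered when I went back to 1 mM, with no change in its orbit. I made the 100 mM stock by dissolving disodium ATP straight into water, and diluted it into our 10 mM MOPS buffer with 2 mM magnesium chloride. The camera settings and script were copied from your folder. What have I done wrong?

Your molecules look fine, and the trouble is almost certainly in the ATP solutions. All nine beads slowed and recovered with unchanged orbits, which argues strongly against poor selection or damage. Two things probably contribute:

- The ATP is acidifying your buffer. Disodium ATP in water is around pH 3, and 3 to 6 mM is enough to overwhelm 10 mM MOPS. Make a fresh stock on ice, bring it to pH 7 with KOH or NaOH before making up the volume, and freeze it in aliquots.
- You run out of magnesium above 2 mM ATP. The substrate is MgATP, so at 6 mM you have at most 2 mM substrate, very little free magnesium and about 4 mM free ATP, which can inhibit. Add magnesium chloride equal to the ATP plus 2 mM, so 5 and 8 mM for your top two points.

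Before using the microscope, measure the pH of your 1, 3 and 6 mM solutions made the old way. That takes five minutes. If you want to separate the two effects, follow a few beads at 6 mM with only the pH corrected, then with the magnesium corrected too.

For the repeat, use 50 mM MOPS throughout and check each final pH after adding magnesium, because its binding to ATP releases protons. Confirm the stock concentration at 259 nm, using an extinction coefficient of 15.4 per mM per cm. Keep following the same beads and returning to 1 mM, which was a very useful control.

The 3 and 6 mM points should now sit on the plateau. If they still sag, try a fresh bottle of ATP with pyruvate kinase and phosphoenolpyruvate to remove contaminating ADP, and run 1 mM ATP with matched added salt to check ionic strength.

Meanwhile, refit your existing data up to 1 mM, noting why you excluded the rest. I expect your Vmax will agree with mine.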